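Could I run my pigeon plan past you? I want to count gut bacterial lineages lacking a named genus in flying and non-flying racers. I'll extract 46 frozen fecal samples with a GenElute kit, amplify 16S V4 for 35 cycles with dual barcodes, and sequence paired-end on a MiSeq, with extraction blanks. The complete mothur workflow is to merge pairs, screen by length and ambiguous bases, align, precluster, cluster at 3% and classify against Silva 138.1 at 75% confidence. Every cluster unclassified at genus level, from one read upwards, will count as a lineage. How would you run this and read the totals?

What else would fail to get a genus name? I don't see chimera removal in that workflow, and 35 cycles on mixed templates gives incomplete products plenty of opportunity to prime on other species' DNA. Those hybrids have the right length, align well and often differ enough from both parents to survive preclustering and form their own 3% clusters. With mixed ancestry, they also tend to fail genus assignment. Since a single read counts as a lineage, even a small percentage of chimeric reads could dominate your tally. Blanks won't reveal them, because they arise from the samples' own DNA, and the groups needn't be equally inflated, because the excess depends on depth, template amount and community composition.

I'd add chimera.vsearch after preclustering, remove the flagged sequences, and discard non-bacterial, chloroplast and mitochondrial reads and contaminants. Then require clusters to have several reads in at least two birds, and compare per-bird counts at equal depth. Report the survivors as candidate lineages unclassified at genus level. The totals from your current workflow would be inflated, possibly mostly artefacts, and shouldn't be read as lineage counts.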